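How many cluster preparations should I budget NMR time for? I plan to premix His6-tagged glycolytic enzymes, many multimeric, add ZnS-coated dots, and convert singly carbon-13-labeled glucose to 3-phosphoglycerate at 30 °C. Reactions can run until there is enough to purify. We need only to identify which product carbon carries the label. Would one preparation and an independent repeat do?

Best answer. You're letting several components latch onto a support together, and quick, tight binding can freeze whatever arrangement mixing happens to produce. In these clusters, that probably influences how well intermediates pass between enzymes, so your premix may well be slower than it could be.

Adding enzymes in pathway order, 10 minutes apart, can raise flux, especially with fresh dots before each, while reverse order can lower it. Results differ by lab, so anyone seeking speed should check against a premix.

For that to affect your answer, though, you would have to be measuring a rate or a time-limited yield. The label's position is set by reaction chemistry, which is the same whichever enzymes are neighbors. Premix as planned, and book time for your two samples.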